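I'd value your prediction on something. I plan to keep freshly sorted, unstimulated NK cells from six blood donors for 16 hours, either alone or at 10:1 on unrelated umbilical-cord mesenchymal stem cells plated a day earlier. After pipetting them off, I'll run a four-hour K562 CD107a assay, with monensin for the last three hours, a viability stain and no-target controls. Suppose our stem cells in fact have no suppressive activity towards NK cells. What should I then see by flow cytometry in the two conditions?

The main thing I'd ask is whether the stem cell layer could change your readout without suppressing anything. It is a potential target, and NK cells that attack it overnight could arrive at the assay partly spent. That matters for cytokine-activated NK cells, but fresh, resting ones kill mesenchymal cells poorly, even from unrelated donors. Your no-target tubes would also help reveal any lingering activation.

Then there is the pipetting, which could leave adherent NK cells behind or bring stem cells along. To shift the percentage appreciably, you would have to lose a substantial, unusually responsive fraction, whereas resting NK cells generally rinse off readily. At ten NK cells per stem cell, with most of the layer staying attached, carry-over should be too small to compete with K562, and scatter and CD56 gating will exclude it.

Sixteen hours without cytokines can also dull NK cells a little. Both arms experience this, although the stem cells may provide slight survival support or priming. The viability stain removes dead cells, and monensin, which protects internalised CD107a antibody signal from acidification, acts equally in both arms for too short a time to cause much toxicity.

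You should therefore see essentially the same degranulation in both conditions. As a rough estimate, expect 10–30% of live NK cells to be CD107a-positive with K562, depending on donor and target ratio, and a few percent or less without targets. Donors will differ more than the paired conditions do. A small rise after coculture would be unsurprising, but you should see no consistent fall.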